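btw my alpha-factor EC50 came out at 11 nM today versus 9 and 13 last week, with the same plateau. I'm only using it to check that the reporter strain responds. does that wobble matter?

No, that wobble doesn't matter. Values of 9, 11 and 13 nM are very good agreement for a yeast reporter assay, where up to about twofold between days is ordinary. Small differences in cell density, incubation time or the dilution series easily account for it. With the plateau unchanged too, your strain is responding and you can carry on.

For a routine check, you could skip the full curve and run just vehicle, 10 nM and a saturating dose such as 1 µM. The middle dose shows a change in sensitivity, and the other two give you the assay window.

I'd only look into a repeated shift of threefold or more, a falling plateau or a rising baseline. In that case, try a fresh alpha-factor aliquot first, since the peptide sticks to plastic at low concentrations, and then restreak the strain from the freezer.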